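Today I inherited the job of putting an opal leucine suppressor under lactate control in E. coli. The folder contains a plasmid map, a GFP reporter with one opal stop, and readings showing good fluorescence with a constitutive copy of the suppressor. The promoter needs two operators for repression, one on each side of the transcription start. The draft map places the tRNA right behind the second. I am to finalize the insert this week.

That second operator will become part of the RNA, where it could silence the suppressor entirely. I cannot count on RNase P to take it off. I will keep the operator and follow it with a hammerhead ribozyme that cleaves exactly before the tRNA's first base, leaving no spacer or scar. Its 5′ arm must pair with the tRNA's opening bases. Borrowing a native leader is tempting, but that remedy is untested. Even the ribozyme has limited support, so I will compare active, dead and absent ribozymes, each with and without lactate.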